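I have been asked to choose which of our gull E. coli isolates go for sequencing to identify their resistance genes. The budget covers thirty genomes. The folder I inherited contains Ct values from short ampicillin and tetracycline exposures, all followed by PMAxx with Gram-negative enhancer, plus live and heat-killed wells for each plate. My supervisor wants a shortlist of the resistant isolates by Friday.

A quick shortlist could discard the very ampicillin-resistant isolates we want. That drug plus enhancer can let dye erase their signal, which drug-free controls would never show. I will mark those negatives indeterminate.

The evidence is slim, so I will run known resistant and susceptible strains, exposed and unexposed, without dye, with dye, and with dye plus enhancer. For each drug I need exposed resistant cells reading live and susceptible cells losing signal. I expect only tetracycline to need enhancer. Then I can rescreen, confirm by broth microdilution and choose.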